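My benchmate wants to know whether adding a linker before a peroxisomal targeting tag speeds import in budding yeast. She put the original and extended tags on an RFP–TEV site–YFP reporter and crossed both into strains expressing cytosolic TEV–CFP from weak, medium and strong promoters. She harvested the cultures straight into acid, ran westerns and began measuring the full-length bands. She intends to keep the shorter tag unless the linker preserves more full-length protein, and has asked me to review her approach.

She should base that decision on the location of RFP in live cells. Her blot assumes that import ends cleavage, but peroxisomes admit folded proteins with their partners, so TEV can probably enter on the reporter and continue cutting. Acid cannot undo cuts made before harvest. Even a tenfold difference in import could give similar lanes, whereas RFP released inside a peroxisome stays there.

She should take unsaturated confocal images at identical settings and outline peroxisomes using YFP. After background subtraction, mean peroxisomal RFP divided by mean cytosolic RFP gives B. The fraction imported before cleavage is approximately f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. This weighting matters because bright puncta can hold very little of the total.

She should compare f at matched CFP levels, using a promoter that leaves RFP measurable in both compartments. RFP should be punctate without protease and diffuse without a tag. Protease entry is inferred rather than proven, but if the linker raises f, it speeds import whatever the bands show.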